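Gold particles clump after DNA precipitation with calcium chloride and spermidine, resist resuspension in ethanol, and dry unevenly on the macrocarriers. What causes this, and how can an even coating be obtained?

The likeliest cause is too much DNA for the amount of gold, since precipitated DNA glues particles together. Next come poor mixing during precipitation and hard centrifugation. Water in the ethanol causes patchy drying, while dirty DNA or old spermidine makes coating erratic.

For about ten shots, sonicate 3 mg of washed gold in 50 µl of water for a minute. Add no more than 5 µg of clean DNA in total, counting all plasmids. While vortexing, add 50 µl of 2.5 M calcium chloride, then 20 µl of 0.1 M spermidine. Use a single-use spermidine aliquot, stored at -80 °C or for under a month at -20 °C. Vortex for two to three minutes, settle for one, and spin for just two to five seconds.

Remove all the supernatant and wash twice with 150 µl of fresh absolute ethanol, breaking up the pellet completely with the pipette tip each time. Resuspend in 60 µl of ethanol. A one or two second dip in a sonic bath helps with stubborn clumps, but longer treatment can shear the DNA.

Load 5 µl onto the centre of each macrocarrier straight away, mixing before every aliquot because gold settles in seconds. Seat the carriers in their holders first, and dry them in a covered dish over desiccant. Keep the dish away from the vortexer and hood vibration, which draws particles into clumps. You should get a fine, matt film, best used within two hours.

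If the problem persists, run a preparation without DNA alongside and compare drops under a microscope. Slight aggregation after coating is normal. If only the DNA tube has large clumps, repurify the plasmid and reduce it to 1 to 2 µg, which is ample for stable transformation. If both do, wash a fresh batch of gold and replace the solutions. A smooth suspension that dries into rings points to wet ethanol or humid air.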